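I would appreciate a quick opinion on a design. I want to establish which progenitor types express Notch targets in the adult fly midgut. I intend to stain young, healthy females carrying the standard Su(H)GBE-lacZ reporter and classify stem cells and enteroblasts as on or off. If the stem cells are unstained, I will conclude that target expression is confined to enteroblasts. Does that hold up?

It does not. Stem cells show weak, Notch-dependent target expression that this reporter misses, so your design would wrongly classify them as off.

Use E(spl)mβ-lacZ, and expect bright enteroblasts alongside much dimmer stem cells. Since both are labelled, distinguish stem cells by Delta, co-staining with DSHB anti-Delta at 1:300 and Cappel anti-β-galactosidase at 1:6,000. Photograph guts lacking the reporter under identical conditions, and make sure some scored stem cells lie away from any bright cell whose light could spill over.

The essential control is loss of the dim signal after Notch RNAi. A workable schedule with a temperature-controlled driver is to raise the cross at 18°C, then transfer adults aged 3 to 5 days to 29°C for 7 days. Expect stem cell-like tumours, whose state and neighbours make them an imperfect match for normal cells. Staining that remains after effective knockdown should not be credited to Notch.

Brightness need not reflect how much signalling a cell is receiving now. If knockdown removes the signal, report qualitatively that both cell types show Notch-dependent expression.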